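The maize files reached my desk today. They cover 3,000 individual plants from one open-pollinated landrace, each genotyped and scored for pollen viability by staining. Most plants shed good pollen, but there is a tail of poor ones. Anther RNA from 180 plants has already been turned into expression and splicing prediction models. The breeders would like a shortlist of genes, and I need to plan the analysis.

An outcrossing population can shelter harmful alleles in heterozygotes, so that tail may consist of homozygotes. If so, an additive scan will weaken the signal before any gene is tested. I need three mixed-model scans, coded 0/1/2, 1/0/0 and 0/0/1, skipping tests where the minor allele or relevant homozygote falls below about 0.5%.

The real decision is what goes downstream. Finding recessive peaks and then reverting to additive statistics to match the dosage models would throw the gain away. Those models only have to recognise the haplotype that alters anther RNA, even if pollen suffers only with two copies. So I will merge the recessive scans by lower P value, switch the sign on 1/0/0, and feed the uncut results to S-PrediXcan and coloc.abf. Additive statistics stay wherever they fit better.

I will colocalize around peaks with P < 5×10⁻⁸, sizing windows to this landrace's linkage disequilibrium, and shortlist significant genes with PP.H4 above 0.8. I know of no calibration in plants, so I must check background inflation and plot viability and RNA phenotypes by genotype.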